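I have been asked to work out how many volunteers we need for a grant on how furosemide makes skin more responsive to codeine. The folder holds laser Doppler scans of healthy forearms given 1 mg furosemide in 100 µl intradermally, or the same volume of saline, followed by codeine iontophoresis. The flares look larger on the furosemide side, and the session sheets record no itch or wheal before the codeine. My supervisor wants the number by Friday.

Each of these images records the combined effect of a needle, a volume of fluid, its contents and the codeine. The scanner picks up vasodilation whether or not anyone feels it, so those uneventful session sheets cannot rule out an injection flare. I should expect around 3 cm² from saline and another 3–4 cm² from this dose of furosemide. That could explain the whole difference, and I could end up powering a grant on the wrong effect.

Before giving a number, I need a pilot.

1. I will include furosemide and saline, each with and without codeine, pairing equal volumes on opposite arms. A 0.1 mg dose will let me see whether the drug's own flare grows with dose.
2. I will scan about 25 cm² before injection and each minute for ten minutes, then keep challenged and unchallenged sites on the same schedule. Itch and wheal get their own columns.
3. I will set each site's threshold at its baseline pixel mean plus two standard deviations. Flare area is the count of contiguous pixels above it around the injection, times pixel area.
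4. For each person and time, I will find furosemide minus saline without codeine, and subtract that from furosemide minus saline with codeine.
5. I will base the sample size on the standard deviation of that final contrast at a prespecified time, and on the smallest effect worth detecting.

The unchallenged sites matter most. My expected sizes rest on thin evidence, and laboratories disagree, so I must check them on our imager. Overlapping areas may not simply add, which makes any remainder tentative.

The proposal also cannot credit blockade of the chloride transporter NKCC1 yet, because injectable furosemide is alkaline and saline does not control for that. I will budget for a pH-matched vehicle and send my supervisor the pilot plan on Friday.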